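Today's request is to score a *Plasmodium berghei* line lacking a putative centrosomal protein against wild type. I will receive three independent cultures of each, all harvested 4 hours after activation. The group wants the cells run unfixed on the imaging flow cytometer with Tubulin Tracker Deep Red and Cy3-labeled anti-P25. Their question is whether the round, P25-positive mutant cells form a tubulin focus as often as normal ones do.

A rushed report would call every round P25-positive cell a zygote. Unfertilized females carry P25 too and can show a focus, so I'll describe this population as females or zygotes.

Do I need to help the dye get in? That issue arises with intact 24-hour ookinetes, which can stay dark although full of microtubules, and which need brief lysophosphatidylcholine exposure for some of them to label. My harvest is at 4 hours, when cells take up the dye directly. I'll use the normal stain without permeabilization.

1. I'll supplement PBS to 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.
2. I'll collect each mutant culture alongside its wild-type partner, keeping handling times equal and saving cells for unstained and single-color controls.
3. I'll incubate the cells in the supplemented PBS with a 1:2000 dilution of Tubulin Tracker plus the antibody, allowing 45 minutes at room temperature.
4. I'll transfer them to Dulbecco's PBS without calcium or magnesium, pass them through a 40 µm mesh and acquire both lines with the same settings.
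5. I'll pick out P25-positive events and use circularity and aspect ratio to find the round ones. The tubulin channel stays out of this selection, or I would lose the very cells that lack a focus.
6. I'll score coded images for no focus, one focus or several, and calculate the proportions separately for each culture.

Reports on this dye are limited and don't all agree, so I'll check that the first wild-type sample shows distinct foci before running the rest. If it does, I can make the comparison as requested. A consistent shortage of foci in the mutant would suggest a real defect, which I'd follow up with antibody staining of fixed cells.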